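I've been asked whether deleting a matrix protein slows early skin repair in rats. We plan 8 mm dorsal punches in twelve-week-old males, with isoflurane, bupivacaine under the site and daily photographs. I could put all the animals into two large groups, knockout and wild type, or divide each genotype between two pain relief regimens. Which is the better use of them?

With two groups, my only baseline is tissue that has already been drugged. A background treatment that moves the outcome the same way as the test can leave little difference to see. Leukaemia researchers meet something similar with PIR3.5, an "inactive" control that in some lines kills more cells than the inhibitor it's compared with.

My baseline is the wild-type wound, sitting in anaesthetic. If that slows it to the knockout's pace, I'll wrongly call the protein unnecessary, however many rats I use.

In mice, local bupivacaine can delay closure for days and erase a genotype gap without changing the final closure day. Labs disagree, and in rats it's only a suspicion, so I'll divide the animals and check. I'll randomise each genotype to bupivacaine or saline, with other pain relief agreed with our vet for all four groups, and analyse days 0–5 separately. Slower wild types and a narrower gap under the drug would indicate masking.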